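Dear student,

Hexane floats on watery methanol, and lipid analysts draw it off to rid their extracts of fat. Some of the ceramides they hope to measure go with it, increasingly so as the methanol gets wetter. A purification can thus remove part of its own target, and do so very reproducibly.

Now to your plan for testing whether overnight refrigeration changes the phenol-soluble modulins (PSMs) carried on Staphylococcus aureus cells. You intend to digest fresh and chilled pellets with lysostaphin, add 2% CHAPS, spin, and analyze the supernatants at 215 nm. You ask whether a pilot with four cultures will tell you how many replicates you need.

You too would be keeping one fraction, and repetition never restores what consistently enters the other. Your debris is the hexane, and your PSMs may be the ceramides, although the chemistry differs: adsorption to released proteins or lipids is suspected but untested. The pilot could give tight, low values, and a change in recovery could masquerade as a storage effect.

Settle the extraction before the numbers. Expect less PSM from lysis plus CHAPS than from washing intact cells, which means that the cleared lysate is no total. Leave out the enzyme, wash with 2% CHAPS, and check by SDS-PAGE that both fresh and chilled washes show fewer bands than a lysate. Then use the variation among those washes to choose your replicate number.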